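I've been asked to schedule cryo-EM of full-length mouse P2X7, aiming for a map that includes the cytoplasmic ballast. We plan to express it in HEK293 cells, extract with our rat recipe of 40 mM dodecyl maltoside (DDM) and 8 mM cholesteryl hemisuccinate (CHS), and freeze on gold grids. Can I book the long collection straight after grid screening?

That depends on a recipe moving between species. Related proteins can have different working ranges, and one handled outside its range looks worse than it is. Pseudomonas mutants can likewise seem to have lost indole's protection against an antibiotic when they just need a different dose from the wild type.

For that to upset my schedule, the borrowed recipe would have to fall short of this receptor's needs. It does for human P2X7, whose cytoplasmic density fades unless CHS is raised to about 17 mM. But mine is mouse, and both mouse and rat give complete maps at 8 mM.

I'll extract as written, screen for ice and particle distribution as usual, and book the collection directly afterwards.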